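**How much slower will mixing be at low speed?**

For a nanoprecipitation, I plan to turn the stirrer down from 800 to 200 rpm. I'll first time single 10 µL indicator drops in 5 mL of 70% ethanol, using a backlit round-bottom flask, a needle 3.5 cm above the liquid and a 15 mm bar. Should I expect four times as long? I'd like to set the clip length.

**Best answer**

You're weakening the circulation beneath a falling feed, and those two things work together. A fall probably helps by pushing the addition down into the flow, which is useful only if that flow can carry it away.

Turning the dial down thus costs you both stirring and the advantage of your raised needle. Expect to go from around a second to 15–20 seconds. Clips sized for a fourfold increase would end too soon.

At 400–800 rpm, your fall shortens mixing five- to eightfold, compared with three- to fivefold for a doubling of speed. At 200 rpm, it does no better than surface feeding. Record for a full minute, and test 0, 1.75 and 3.5 cm at 200, 400 and 800 rpm, at least four times each. If you want gentler stirring that still mixes within a few seconds, your present height at 400 rpm is the likeliest choice.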